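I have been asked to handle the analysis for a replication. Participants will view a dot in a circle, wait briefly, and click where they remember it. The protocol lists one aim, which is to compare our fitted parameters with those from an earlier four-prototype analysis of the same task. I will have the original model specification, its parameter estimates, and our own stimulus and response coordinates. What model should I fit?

My first thought is to question the four. A fit told to find four attracting points cannot return a fifth. When recalled dots on simple shapes are handed from one person to the next, they collect in more clusters than the classic prototypes allow. If my job were to discover the number or form of those regions, I would run such chains and estimate the full density.

But the protocol asks only how our parameters compare with the earlier ones. That requires the same model. If I added prototypes, the estimates would change meaning, and I could not separate a difference between samples from a difference between analyses. A density map would not supply the matching parameters either.

So I need to copy the original specification, coordinate scaling and fitting procedure, then set each estimate beside its earlier counterpart, with its uncertainty. In the methods, I will say that the count was fixed at four to match the original analysis. I am keeping the four-prototype fit.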